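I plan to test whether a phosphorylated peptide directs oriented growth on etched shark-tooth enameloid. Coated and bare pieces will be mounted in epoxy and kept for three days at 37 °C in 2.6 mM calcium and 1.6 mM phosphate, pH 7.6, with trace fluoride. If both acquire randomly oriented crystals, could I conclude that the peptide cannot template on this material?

Your conclusion would rest on a single, forceful growth condition. Beyond some optimum, pushing an assembly process tends to favour competing outcomes. Yeast geneticists meet this when two strong DNA nicks expand a gene array less than a strong and a moderate one, possibly because simultaneous breaks obstruct repair.

Your push is supersaturation, and the competitor would be mineral forming without guidance from the surface. That would make the groups look alike and the peptide look useless. For enameloid this is a suspicion, so it needs checking.

On ordinary enamel, strongly supersaturated buffer can leave disordered mineral over a capable coating despite trace fluoride, probably through spontaneous precipitation. Before rejecting yours, repeat the comparison in artificial saliva, renewed daily, starting with about six days. Add an unmodified-peptide control and examine cross-sections. If the buffer was responsible, aligned crystals should now extend from the coated pieces, with little organised growth on the controls.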